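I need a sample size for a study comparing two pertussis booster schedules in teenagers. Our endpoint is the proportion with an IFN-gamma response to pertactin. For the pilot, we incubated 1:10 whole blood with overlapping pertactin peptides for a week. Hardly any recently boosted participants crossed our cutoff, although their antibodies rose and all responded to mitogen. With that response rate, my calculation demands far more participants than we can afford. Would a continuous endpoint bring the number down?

Do not calculate anything from that pilot yet, because its response rate may reflect the reagent. Week-long cultures rely on ongoing stimulation, and peptides probably succumb to blood proteases too soon. Neither mitogen controls nor a continuous endpoint can recover the missing response.

1. Obtain recombinant pertactin, keeping endotoxin below about 0.1 EU/mL in the well, along with an unrelated protein from the same production system.
2. Check the explanation locally, since it is unproven and other groups' experience varies. Run protein and peptides side by side, overnight and for seven days, in boosted donors. Include unexposed donors if you can find any. Peptides that succeed only overnight point to a format artifact.
3. Repeat the pilot with protein at 5 µg/mL in 1:10 blood, harvesting after seven days at 37°C in 5% CO₂. Subtract individual backgrounds, and use the negative controls to reset your cutoff.
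4. Base the sample size on that new response rate.

If protein is unavailable, take the peptides into overnight ELISpot and power the study for that endpoint, which favors circulating effector cells.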